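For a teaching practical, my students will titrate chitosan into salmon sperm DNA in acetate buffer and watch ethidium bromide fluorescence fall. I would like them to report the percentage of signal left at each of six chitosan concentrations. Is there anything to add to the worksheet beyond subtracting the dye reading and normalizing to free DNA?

Add six DNA-free wells containing dye and each chitosan concentration. Certain polylysine copolymers can weaken ethidium fluorescence by roughly 25% on their own, so a plain dye blank may make condensation look too complete. That may or may not carry over to chitosan in acetate.

Have students compare each well's departure from dye alone with both the net free-DNA signal and the signal left after condensation, all on one plate. If it is tiny beside both, keep your worksheet. If not, have them report 100 × (mixture − corresponding chitosan blank)/(free DNA − dye alone).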